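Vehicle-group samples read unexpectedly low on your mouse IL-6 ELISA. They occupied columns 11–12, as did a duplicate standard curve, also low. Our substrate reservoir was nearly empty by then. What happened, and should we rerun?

Most likely columns 11 and 12 got too little substrate, and yes, we should rerun. The standards there were low too, which points to the assay, and because the vehicle group sat in those columns, treatment is confounded with position.

1. Short substrate delivery fits best, since a multichannel draws air from a nearly empty reservoir. If we still have the plate, look for low or uneven volumes. Erratic losses between rows also support this.
2. Shorter development is next, if substrate reached those columns late but stop solution did not. That usually lowers the whole curve by a similar proportion.
3. Drying after washing or edge cooling is less likely. Suspect it if volumes were normal and other outer wells also read low.

I wouldn't rescue the values using the low curve, because each well may have received a different volume. Repeat all groups together, preferably from fresh aliquots, with duplicates spread across the plate and standards at both ends. Allow about 13 mL of substrate for 100 µL per well, check the tips at each draw, and add stop in the same order and at the same pace.

If sample is scarce, rerun the vehicle group with several treated samples to check agreement between plates. Should vehicle remain low with matching curves, the result is probably real.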